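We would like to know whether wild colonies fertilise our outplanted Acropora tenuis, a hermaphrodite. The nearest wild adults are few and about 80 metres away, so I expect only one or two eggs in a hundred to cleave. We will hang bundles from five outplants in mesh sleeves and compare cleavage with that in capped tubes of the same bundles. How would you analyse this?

A cleaving egg looks the same whoever supplied the sperm. Capped tubes may not settle it: Platygyra daedalea can self at low levels in mesh despite blank sealed controls. Treat that as a possibility to check in Acropora.

Raise each outplant's larvae separately and genotype them alongside the outplants and gravid wild colonies. Assign fathers, allowing the mother to be one. Multiply total fertilisation by the proportion of genotyped larvae with wild sires. If you only have counts, publish them as a maximum for outcrossing that could consist wholly of selfing.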